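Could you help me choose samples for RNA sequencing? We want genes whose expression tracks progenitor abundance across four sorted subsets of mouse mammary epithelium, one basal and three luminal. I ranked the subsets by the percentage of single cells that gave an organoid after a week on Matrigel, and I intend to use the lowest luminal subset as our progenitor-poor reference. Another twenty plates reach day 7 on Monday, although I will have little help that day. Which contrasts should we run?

Settle the ranking before paying for libraries. Your reference could be rich in progenitors whose clones stay too small to notice. Luminal frequencies can read roughly twofold low, so your gene list might track clone size instead of abundance.

On Monday, record what is visible, then dissociate wells individually and transfer each to a secondary adherent colony assay. Ideally, take them all. If that is too much work, draw random samples of both organoid-bearing and blank-looking wells from every subset. Read epithelial colonies after 6–7 days and calculate:

Frequency = v × a + (1 − v) × b.

Here v is the fraction of wells with a visible structure, a is the proportion of sampled visible wells giving colonies, and b is that proportion for the blanks. Measure b in each subset, since simply doubling the luminal values assumes they all hide the same share.

Rank the subsets on this frequency. Treat median output per positive clone, using colonies divided by fraction plated, as a separate variable. If the frequencies converge, you have no progenitor-poor reference, and the contrasts need rethinking.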